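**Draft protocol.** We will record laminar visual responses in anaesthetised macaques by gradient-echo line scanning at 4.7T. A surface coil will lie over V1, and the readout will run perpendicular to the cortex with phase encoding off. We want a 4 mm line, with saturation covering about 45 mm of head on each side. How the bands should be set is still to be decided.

**Comments.** Each region to be silenced is over ten times wider than the one to be kept. Since a pulse's edge broadens with the thickness it covers, the edges alone may rival the line, admitting neighbouring cortex and flattening laminar differences.

In humans at 7T, standard slabs can leave lines far wider than their gap, and some scanners need overlap to reach 7–9 mm. I suspect broadening here too, but its size needs measuring.

1. Acquire phase-encoded images with functional timing, including one without saturation.
2. Start standard slabs at +5 mm and close the gap gradually. Overlap them only while adequate centre signal remains, since they also saturate the line.
3. Measure width at half maximum, retained signal and leakage beyond the intended 4 mm.
4. If 4 mm costs too much signal, program thin, sharp inner bands plus thick outer bands, and measure again.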